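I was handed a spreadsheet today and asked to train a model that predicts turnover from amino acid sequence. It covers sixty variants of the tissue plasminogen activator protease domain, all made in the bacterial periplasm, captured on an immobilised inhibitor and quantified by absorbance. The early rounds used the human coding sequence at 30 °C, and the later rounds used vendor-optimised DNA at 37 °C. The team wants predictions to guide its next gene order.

My model could mistake the production switch for an effect of the later mutations. Coding sequence and growth temperature can move apparent kcat severalfold for the very same protein, and inhibitor capture doesn't guarantee equal quality.

I'll group rows by gene background and temperature, and learn only from differences within groups. Before comparing across groups, I'll request the parent and leading candidates remade in one background at one temperature, with independent preparations. The evidence comes from one other protease, so I'll also request our parent made both ways. I won't rescale by that ratio, because variants can respond in opposite directions.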